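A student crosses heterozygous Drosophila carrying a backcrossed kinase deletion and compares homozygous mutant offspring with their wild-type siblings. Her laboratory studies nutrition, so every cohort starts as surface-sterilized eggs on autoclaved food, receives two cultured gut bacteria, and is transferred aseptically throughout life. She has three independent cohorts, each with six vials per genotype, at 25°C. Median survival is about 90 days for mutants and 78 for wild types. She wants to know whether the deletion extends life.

**Question 1. When can infection imitate a longevity mutation?**

It can do so when separately maintained stocks carry different agents. Nora virus commonly passes through feces without obvious symptoms. If it removes a fraction f of the control's lifespan, an unaffected mutant seems to gain f/(1−f), so losing a quarter creates a gain of a third. False gains of roughly 30–60% are plausible, although the evidence for that size is thin. A control median of 45–60 days should prompt investigation. In that setting, one tests all stocks by RT-qPCR, bleaches embryos, restores bacteria without material from untested flies, and retests both descendants and aged cohorts, since cleaned lines can be reinfected.

**Question 2. Does this student need to rebuild her experiment?**

She does not. Every cohort begins with surface-sterilized eggs, receives its bacteria from cultures, and is handled aseptically, which closes the fecal route. Surface treatment would leave an agent inside the egg, such as sigma virus, but her two genotypes have the same parents and so no separate stock histories. Her controls also fall within the 70–90 days that healthy wild types can reach at this temperature. She can analyze the data she has.

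**Question 3. How should she reach a conclusion?**

First, she should plot survival for each cohort and check that the difference runs in a consistent direction. Second, she should calculate one median per genotype per cohort, giving six values. Third, she should run ANOVA on those medians with cohort as a block, applying a multiple-comparison correction if she tests several contrasts. Counting each fly as independent could mistake vial effects for genotype effects. Fourth, she should report the difference, about 12 days or 15%, with its confidence interval. If the analysis supports it, she can conclude that the mutants live longer under these conditions and confirm the gene's role by rescue or an independent allele.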